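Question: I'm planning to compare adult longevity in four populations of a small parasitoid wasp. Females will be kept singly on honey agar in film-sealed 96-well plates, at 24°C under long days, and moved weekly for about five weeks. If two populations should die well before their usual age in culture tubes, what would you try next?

Best answer: I'd look first at your use of one routine for animals of different origins. Their tolerances may differ, so the results could reflect who is comfortable with the routine. Something comparable happens in medaka fish eggs, where two DNA constructs make equal protein at the customary injection site, but one makes far more when both go into the yolk. Using only the customary site undersells it.

Your unexamined condition is seven days in a sealed, moist well. Populations that handle it badly would seem to age faster than they do.

In fruit flies housed this way, some strains die early while others are fine. The likely culprit is condensed water, although people tend to blame drying food. Fresh plates every 2–3 days improve survival in the sensitive strains. Larger wells don't, and may be worse for older flies. For wasps this is only a suspicion.

Keep your well size, let the agar cool and its surface dry before sealing, and compare weekly with 2–3 day changes in all four populations, with tubes alongside, for the whole five weeks. Note whether dead wasps are wet or stuck. If housing is responsible, death rates should rise as plates age, and the population gaps should shrink with frequent changes. In that case, put all four on the shorter interval.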